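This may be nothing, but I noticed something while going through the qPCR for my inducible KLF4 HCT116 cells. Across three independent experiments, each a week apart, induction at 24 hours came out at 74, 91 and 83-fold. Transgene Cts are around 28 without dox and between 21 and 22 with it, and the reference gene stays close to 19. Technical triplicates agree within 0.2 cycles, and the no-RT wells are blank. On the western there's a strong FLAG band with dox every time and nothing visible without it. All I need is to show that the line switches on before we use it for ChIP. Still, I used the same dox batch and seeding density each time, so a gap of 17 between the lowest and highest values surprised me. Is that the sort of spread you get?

Yes, that spread is normal, and for independent experiments it's tight. Your line switches on well and you can go ahead with the ChIP.

The gap looks large because fold change is exponential in Ct. The ratio of 91 to 74 is 1.23, which is only 0.3 cycles, barely more than the variation among your technical triplicates. Small differences in pipetting or in the uninduced baseline easily produce that, even with the same dox and seeding density. Your steady reference gene, blank no-RT wells and consistent FLAG band all support the result.

I'd report it as 83 ± 9-fold (mean ± SD, n = 3), showing the three individual points beside a representative blot. If you need a statistical test, run it on the ΔCt values. There's no need for another repeat.

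For the ChIP, keep the same dox dose and 24-hour induction, and scale the cell number by dish area so that confluence matches. Take uninduced cells through the same FLAG pulldown as your negative control, and save input from both conditions. It's also handy to set aside a few cells before crosslinking for a quick FLAG blot, so you know that batch induced before you spend beads on it.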